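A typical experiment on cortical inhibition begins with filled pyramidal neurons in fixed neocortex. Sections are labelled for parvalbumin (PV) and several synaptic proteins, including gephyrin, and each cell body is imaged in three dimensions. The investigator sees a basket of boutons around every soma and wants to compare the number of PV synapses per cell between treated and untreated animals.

Roughly 20–35% of real inhibitory synapses on these somata lack detectable gephyrin. If a cell has N synapses and a fraction f show gephyrin, requiring it gives G = fN, with large boutons overrepresented. The ratio between groups is then

G₂/G₁ = (f₂/f₁) × (N₂/N₁).

A change in gephyrin therefore looks exactly like a change in synapse number. Because f varies with cell and method, no fixed correction recovers N.

Counting all touching boutons instead gives A = N + B, where B represents bystanders. Around 60% of confocal appositions can lack gephyrin signal, and these may include both kinds of contact.

N therefore needs independent evidence. With gephyrin hidden, find every PV-positive, VGAT-positive bouton touching the soma. Accept those with GABA-A receptor α1 between bouton and soma, setting distance limits against shifted-channel controls. Then score gephyrin, and report A, N and f per cell and animal.

The evidence is limited and differs between labs, so check some gephyrin-negative contacts by array tomography or serial electron microscopy.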